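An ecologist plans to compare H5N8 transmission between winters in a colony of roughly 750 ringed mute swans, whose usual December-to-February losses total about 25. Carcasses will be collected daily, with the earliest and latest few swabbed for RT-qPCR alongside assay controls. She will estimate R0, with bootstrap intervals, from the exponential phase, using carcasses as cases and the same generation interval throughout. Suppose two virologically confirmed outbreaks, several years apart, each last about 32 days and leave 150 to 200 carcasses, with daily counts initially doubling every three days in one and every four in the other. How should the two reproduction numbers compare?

A carcass count responds to death from any cause, so ordinary winter losses could be mistaken for influenza. Without the virus, however, 25 deaths over 90 days would give about nine carcasses in 32 days, with no sustained doubling. That is only 4–6% of each outbreak total. It could slightly flatten the earliest counts in both winters, but is unlikely to reverse their order.

Carcasses also represent only fatal infections, after a delay. A steady fatality or recovery fraction rescales the curve without changing its exponential slope, even if that fraction differs between winters, and a stable delay likewise preserves the slope.

The growth rates are ln 2 divided by the doubling times, or 0.23 and 0.17 per day. For an illustrative four-day generation interval T, R = 1 + rT gives about 1.9 and 1.7, while a fixed interval, with R = exp(rT), gives 2.5 and 2.0.

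The two reproduction numbers should therefore be above one and broadly similar, with the three-day outbreak higher by roughly 15–25% under these assumptions. With so few days of exponential growth, the bootstrap intervals will probably overlap. Both values describe transmission given whatever immunity the colony had that winter.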